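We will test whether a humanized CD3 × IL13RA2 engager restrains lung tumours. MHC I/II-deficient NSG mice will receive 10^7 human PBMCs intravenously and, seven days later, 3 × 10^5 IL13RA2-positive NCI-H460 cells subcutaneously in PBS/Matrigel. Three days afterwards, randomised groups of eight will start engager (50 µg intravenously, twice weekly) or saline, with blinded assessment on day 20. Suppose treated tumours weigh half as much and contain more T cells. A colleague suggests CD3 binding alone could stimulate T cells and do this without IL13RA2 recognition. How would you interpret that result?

Let's start with what we measure. Tumour weight includes cancer cells, stroma and residual Matrigel. Extra T cells add mass, so halving it indicates real restraint. Donor T cells can recognise H460's foreign HLA, but that opportunity exists in both arms.

Now imagine that IL13RA2 recognition contributes nothing. CD3 binding would have to amplify that background response enough to halve a fast-growing tumour. Activation generally requires receptor clustering, which a monovalent, Fc-silent or Fc-free engager does poorly until a target cell anchors it. Bivalent CD3 binding, aggregates or an active Fc binding mouse myeloid cells could supply clustering, so we should confirm the format. Without those features, such a large effect is unlikely. Neither saline nor extra tumour T cells can formally exclude it, however.

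We would conclude that the engager restrains early tumour growth, most likely by redirecting T cells through IL13RA2, assuming a conventional, unaggregated construct. Our colleague's explanation is the less likely one, but demonstrating antigen dependence requires a matched CD3 × irrelevant-target engager or IL13RA2-knockout H460 tumours. We expect the benefit to largely disappear in either comparison.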